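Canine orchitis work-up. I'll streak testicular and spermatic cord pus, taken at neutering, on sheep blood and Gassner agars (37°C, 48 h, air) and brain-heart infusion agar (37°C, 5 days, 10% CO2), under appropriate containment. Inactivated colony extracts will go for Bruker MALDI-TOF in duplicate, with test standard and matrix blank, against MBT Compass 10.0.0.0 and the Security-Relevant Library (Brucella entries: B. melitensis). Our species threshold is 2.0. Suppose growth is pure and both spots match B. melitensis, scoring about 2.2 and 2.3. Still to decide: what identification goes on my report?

My first question is what a score of 2.2 or 2.3 can distinguish. The instrument reads abundant proteins, largely ribosomal, at roughly 2–20 kDa. Classical Brucella species share well over 99% sequence identity, so among roughly a hundred peaks I'd expect only a handful to differ. The score is effectively saturated within this group, and clearing the threshold by 0.2–0.3 tells me little about species.

Next I count the candidates: the library offers just one Brucella species. B. canis, B. suis and B. abortus could all match B. melitensis above 2.0. Duplicate spots, the standard and the blank show that the measurement worked, but cannot supply missing references.

Against that I set the clinical odds. In a dog with orchitis, B. canis is the usual candidate, and B. suis is credible with exposure to wild boar, hares or raw meat. B. melitensis is possible, particularly around infected sheep or goats, but generally less likely. Since all would give much the same result, the match barely moves those odds.

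I would report “Brucella sp., presumptive by MALDI-TOF; species undetermined, reference laboratory confirmation pending”, and would not name B. melitensis as the identification. I'd refer the isolate for species-resolving PCR, such as Bruce-ladder with further B. suis/B. canis discrimination, or genome sequencing. Meanwhile, I'd keep cultures at containment level 3, alert the submitting vet, review surgical and laboratory exposures, and notify the authorities as locally required.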